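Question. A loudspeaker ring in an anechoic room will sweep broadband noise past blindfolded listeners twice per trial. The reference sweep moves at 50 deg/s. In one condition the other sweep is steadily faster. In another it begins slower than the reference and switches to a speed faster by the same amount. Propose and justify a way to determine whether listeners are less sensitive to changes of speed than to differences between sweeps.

Model answer. The target departs from the reference in both directions, so its internal change is twice its greatest difference from that reference. In any sense modality, this allows a correct choice without perception of the change, and makes the total change an inflated measure of what was needed.

A listener just able to tell 60 from 50 deg/s could identify a 40-to-60 sweep by its ending. Quoting 20/40 would give 0.50 against an ordinary 0.20, falsely implying a special insensitivity. Comparing the changes within sweeps would still, with independent noise, require a full step about 1.4 times the ordinary threshold. Whether listeners use either strategy remains to be tested.

I would therefore define the change threshold between sweeps, as (end speed − 50)/50, and compare it with (test speed − 50)/50 at the same accuracy. The full step would be reported separately. I would then estimate the ratio of the two fractions within listeners, with a confidence interval. Values around 0.71 to 1 are compatible with equal sensitivity, and I would infer an additional cost of hearing change only from a ratio reliably above 1.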